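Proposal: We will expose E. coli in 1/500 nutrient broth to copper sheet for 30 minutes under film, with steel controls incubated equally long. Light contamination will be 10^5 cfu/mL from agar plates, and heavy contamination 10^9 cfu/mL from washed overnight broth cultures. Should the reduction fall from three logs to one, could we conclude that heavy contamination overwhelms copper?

Review: Starvation in such dilute medium is no objection, since the steel controls account for it. My concern is that the interpretation treats a solid surface as a dose that can be used up. A source that keeps replacing what cells absorb may kill the same fraction however many are present.

Copper sheet probably does this, and may also kill by contact. With agar-grown E. coli, the log reduction can stay roughly level across your whole range. Liquid-grown cells, however, are harder to kill, and only your heavy inoculum contains them. You could be crediting density with protection that came from the pre-culture.

The conclusion therefore would not follow. Please grow all inocula on agar, and run 10^5, 10^7 and 10^9 cfu/mL side by side from at least three independent cultures. Plan for proportionally more survivors at higher density, but test this, as the evidence is thin and laboratories disagree. Regress log reduction on log density, and claim protection only if the slope's confidence interval lies below zero.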